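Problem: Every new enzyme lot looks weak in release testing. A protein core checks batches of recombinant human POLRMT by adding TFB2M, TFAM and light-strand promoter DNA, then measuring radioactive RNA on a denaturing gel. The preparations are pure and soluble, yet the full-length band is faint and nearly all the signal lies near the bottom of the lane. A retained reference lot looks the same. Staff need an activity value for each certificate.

The usual first response is to add enzyme or, if the reaction starts from a labeled dinucleotide, to replace that with a trimer ending on the first different base. Check the primer before spending protein. This transcript opens with three identical bases, on which a dinucleotide slips. It can also gain the +4 nucleotide too soon, creating a dead end. That dead end is the very +2 to +4 trimer you would be ordering, and it works poorly when supplied directly too.

Switch to the homopolymeric +1 to +3 RNA trimer with a labeled 5′ phosphate, which POLRMT elongates efficiently. The gain has no established size, so compare old and new primers using the reference lot.

Look for an absence of laddering with only the repeated nucleotide, one-base extension with only the +4 nucleotide, and correctly sized run-off with all four unlabeled NTPs. Increase primer until output levels off, keep it above product, and stop reactions while accumulation is linear. Retain unused primer on the gel. Report primed RNA as total primer concentration multiplied by the fraction of lane signal in the run-off band.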